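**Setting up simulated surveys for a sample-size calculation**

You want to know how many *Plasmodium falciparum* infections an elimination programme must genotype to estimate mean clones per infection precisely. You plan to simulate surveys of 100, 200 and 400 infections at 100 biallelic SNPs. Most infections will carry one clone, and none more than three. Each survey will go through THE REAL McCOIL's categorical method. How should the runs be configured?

Your simulated infections never exceed three clones, so set maxCOI to 3, keep the starting value within it, and report both. A generous cap is not harmless. In low-transmission *P. falciparum* simulations, maxCOI 20 with the default start of 15 puts some single-clone samples in the teens despite their having no heterozygous calls, inflating the mean. Matching the true maximum improves accuracy, though it may only clip these errors. Before calculating sample size, check that samples without heterozygous calls come out near 1, and flag those well above it as likely artifacts.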